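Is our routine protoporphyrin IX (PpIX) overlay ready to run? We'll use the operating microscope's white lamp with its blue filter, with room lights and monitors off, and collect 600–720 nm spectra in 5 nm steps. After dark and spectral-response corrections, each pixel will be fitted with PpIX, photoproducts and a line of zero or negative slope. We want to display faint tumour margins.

**Best answer:** Ambient light is what people usually query, but you've switched it off. I would look at the limit on that slope. Any assumption that a fit can't revise gets accommodated by the numbers it can revise. Electrophysiologists who assume too much sodium and chloride permeability, for example, get a smooth calibration that exaggerates their voltage dye's sensitivity.

Your slope limit is true of autofluorescence, but the lamp also leaks white light, which reflects into the camera and survives both corrections. It can turn the net background upward. Your amplitudes would then be less certain and weak PpIX probably too low, erasing parts of the margin.

Before running, let the line slope either way at every pixel, while keeping fluorophore amplitudes nonnegative. Check residuals on normal tissue and specular reflections, adding curvature only if structure remains. Calculate the 99.99% confidence half-width h of each PpIX amplitude a. Set opacity to max(0, 1 − h/a), or zero when a is zero, so that each pixel's own uncertainty decides whether it shows.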